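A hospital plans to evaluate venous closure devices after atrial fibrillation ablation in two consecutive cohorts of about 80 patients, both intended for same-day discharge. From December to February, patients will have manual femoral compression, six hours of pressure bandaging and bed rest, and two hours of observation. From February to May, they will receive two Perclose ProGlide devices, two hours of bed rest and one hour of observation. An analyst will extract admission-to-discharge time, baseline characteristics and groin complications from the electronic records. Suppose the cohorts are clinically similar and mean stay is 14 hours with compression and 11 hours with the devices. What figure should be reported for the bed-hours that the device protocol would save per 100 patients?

I have two candidate differences here. The scheduled recovery is eight hours with compression and three with the devices, which suggests five hours saved. The recorded stays differ by only three. That leaves six hours outside scheduled recovery in the compression cohort and eight in the device cohort, perhaps because of device deployment, recovery from sedation, or waits for review and transport. Those hours still count towards the stay, so I would use the measured difference rather than claim 500 hours from the timetable.

I also wonder whether the saving belongs to the devices or simply to the instruction to get patients up earlier. The design cannot separate these, and some compression patients might manage with less than six hours of bed rest. But the question concerns the whole device protocol, of which earlier mobilisation is a part, so this limits my wording without changing the number.

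Then there are the consecutive periods. Winter pressures or a change in admission times could shift length of stay even among clinically similar patients. To erase the result, such a shift would have to average three hours per patient, which seems unlikely over adjacent months in one elective service with the same discharge goal. A few unrelated overnight stays could matter modestly: two extra stays of roughly 15 additional hours would move an 80-patient mean by about 0.4 hours. Procedure timestamps and overnight counts would show this, while any nights avoided through earlier mobilisation are a real part of the benefit.

I would report an estimated 300 bed-hours saved per 100 patients, from three hours per patient, or about a 21% reduction in mean stay. I would describe it as a before-and-after estimate for the device protocol as a whole, counting admission to discharge as bed occupancy, and present groin complications alongside it.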